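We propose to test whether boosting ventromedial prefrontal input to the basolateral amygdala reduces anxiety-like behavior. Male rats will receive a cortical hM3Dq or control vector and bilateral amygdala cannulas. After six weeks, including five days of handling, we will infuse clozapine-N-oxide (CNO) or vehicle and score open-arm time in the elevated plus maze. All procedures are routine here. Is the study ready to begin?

Not all of the proposal's premises concern the same part of the neuron. The tool is known for raising firing at the soma, yet it is asked to raise release at the axon's end. Different proteins govern those processes, and one signal may push them in opposite directions.

Amygdala infusion could therefore weaken the input that the authors mean to boost, and any change in open-arm time would be credited to the wrong manipulation. In slices of this projection, activating terminal hM3Dq can lower evoked currents to about two-thirds of baseline. Nobody knows why. Support is limited, findings elsewhere vary, and the behavioral consequence is untested.

I request a pilot before the cohort is committed. Prepare rats with channelrhodopsin plus hM3Dq, and others with channelrhodopsin alone. In slices without the cortical cell bodies, record light-evoked currents of about 100 pA at −70 mV in picrotoxin. Collect five stable minutes, apply 10 μM CNO, and compare the final five minutes with baseline by a two-sided test. Controls should show no change. Proceed as written only if transmission increases. Otherwise, consider optogenetic terminal stimulation, with its own validation.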